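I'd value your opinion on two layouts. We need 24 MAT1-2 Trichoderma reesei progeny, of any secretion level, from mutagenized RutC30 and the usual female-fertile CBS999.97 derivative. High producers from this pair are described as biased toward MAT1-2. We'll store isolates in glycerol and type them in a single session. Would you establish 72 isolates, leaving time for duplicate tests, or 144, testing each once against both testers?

Take a look at where the smaller number gets its comfort. It relies on equal inheritance from a mutagenized parent, backed by a statement about a selected subgroup. But only offspring that live can be collected, and genetic damage can thin out one class along with its linked genes. A subgroup can then be richer in that class than the rest while still containing rather little of it.

That is the position with your parents. MAT1-2 accounts for about a quarter of their viable progeny, probably because RutC30's rearrangements are lethal in some spores, although the cause is unproven. Even in the top third for secretion, its share rises to only a little over one in three. From 72 isolates you would expect 19 or so, and you would usually miss your target. Testing them twice would merely confirm the shortage.

Choose 144. Random picking won't give 1:1 in this cross, and the reported bias is an enrichment over a low baseline, so the number to plan with is the whole-population frequency, 0.27. On that basis, 24 strains take about 89 isolates on average and 117 for 95% assurance. Your larger layout keeps that assurance even at 0.22, the lower confidence limit. Divide 144 by your establishment rate to find how many germlings to pick, and after typing, check that your observed fraction and its binomial interval agree with the planning value.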